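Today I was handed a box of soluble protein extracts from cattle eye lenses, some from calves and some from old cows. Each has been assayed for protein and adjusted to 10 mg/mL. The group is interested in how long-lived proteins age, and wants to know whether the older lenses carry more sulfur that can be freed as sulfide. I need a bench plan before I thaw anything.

What I must get right is the release mixture, which is protein, alkali, SDS and zinc, with no reductant. Ascorbate is tempting, but alkali frees sulfide by itself, and ascorbate strongly suppresses the yield in NaOH at 80 °C. The reason is unsettled.

To 50 µL of extract (0.5 mg, safely below overload) I'll add 100 µL of 0.4 M trisodium phosphate, since NaOH scatters more. Next comes 50 µL of 0.5 M SDS, so cooked protein stays dissolved, and 15 µL of 10% zinc acetate, giving 38 mM. If I left the zinc until after heating, I'd lose around four fifths of my signal.

I'll shake the capped tubes for 45 minutes at 95 °C. That suits albumin, but I should run a time course to see where lens protein levels off.

Then I'll spin at 8,000 g for 2.5 minutes and wash the pellets three times in phosphate-buffered saline. Each gets 200 µL water and 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine with 40 mM ferric chloride in 4 M HCl, followed by 30 minutes for methylene blue to form.

To lower the background, I'll add 50 mg NaCl, 500 µL acetonitrile and 21 µL of 5 M NaOH, dry down the upper phase and take it up in 25 mM HCl. I'll read at 663 nm, with blanks and sulfide standards carried through everything. Nanomoles divided by milligrams of protein gives µmol/g.

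What would convince me it worked? Albumin should land near 270 µmol/g and a cysteine-free protein below 5. An albumin spike will reveal losses in lens extract. Pretreating duplicates with 50 mM TCEP for 30 minutes at 37 °C should remove most of the signal, though that won't prove polysulfides, because disulfides also yield sulfide and TCEP cleaves them too. I'll call the result alkali-labile sulfur and compare only lens with lens.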